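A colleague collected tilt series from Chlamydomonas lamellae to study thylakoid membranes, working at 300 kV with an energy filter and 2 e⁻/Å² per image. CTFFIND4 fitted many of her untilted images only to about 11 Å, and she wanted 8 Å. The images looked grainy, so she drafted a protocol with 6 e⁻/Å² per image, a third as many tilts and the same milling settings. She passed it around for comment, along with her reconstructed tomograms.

The milling settings are the part I would change. Between roughly 1 and 9 e⁻/Å², extra exposure on an untilted lamella raises the CTF confidence score but hardly moves the maximum fitted resolution. That limit follows local thickness, probably because a deep slab contains many defocus values whose outer Thon rings blur together. Her draft would give up views, and make patch tracking harder, for little more than a better score.

She should take the image at zero tilt relative to the lamella from each series and list score and fitted resolution separately. She should then measure thickness in the matching tomograms, plot fitted resolution against it, and see what thickness corresponds to 8 Å. That becomes her milling target. If her points do not reach that far, 180 nm is a sensible first ceiling, though it is no proven CTF cutoff.

The link is a correlation from one cell type, so she should confirm that her next lamellae are both thinner and fitted further out. Any comparison of doses needs equally thick areas.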